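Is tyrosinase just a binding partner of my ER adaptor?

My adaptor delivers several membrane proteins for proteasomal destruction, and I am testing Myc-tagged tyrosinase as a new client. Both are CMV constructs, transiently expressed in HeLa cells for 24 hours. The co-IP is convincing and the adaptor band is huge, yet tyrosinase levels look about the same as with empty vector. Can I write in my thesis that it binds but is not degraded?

That sentence could label a real client as resistant. A substrate made from CMV can persist while bound to plentiful effector, probably because the cell runs short of its own ubiquitination and extraction capacity. Your huge adaptor band says nothing about that capacity. Here is how to find out.

1. Make less tyrosinase per cell. This is the change that counts most. In HeLa, SFFV U3 is a suitable weaker promoter, and the adaptor can remain on CMV. Using less of your present plasmid might help, but the cells that take it up can still overproduce.

2. Settle the tyrosinase dose before touching the adaptor. A reasonable opening range is 50 to 500 ng per six-well dish well, with filler plasmid keeping total DNA fixed. Aim for the faintest band you can trust quantitatively.

3. Now titrate the adaptor. Pushing it too high can force degradation of proteins that are normally left alone.

4. Normalize to an unrelated Myc-tagged protein in the matching vector. If T is the plus-adaptor to minus-adaptor signal ratio for tyrosinase, and C is that ratio for the control, the fraction remaining is T/C.

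5. Plot T/C against tyrosinase expression. If it declines toward the low end, excess substrate was masking the effect. Use the low-expression plateau, and run one of your established clients as a positive control.

6. Verify the loss with a chase. Steady pools, especially at the cell surface, can conceal extensive destruction of newly synthesized protein.

Your co-IP remains good evidence of binding, and CMV is useful there because complexes accumulate.

Be aware that the saturation explanation is an inference, and the promoter evidence is qualitative and limited to one effector and substrate family. Some CMV-driven substrates degrade perfectly well. If yours passes step 5, the original setup is usable.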